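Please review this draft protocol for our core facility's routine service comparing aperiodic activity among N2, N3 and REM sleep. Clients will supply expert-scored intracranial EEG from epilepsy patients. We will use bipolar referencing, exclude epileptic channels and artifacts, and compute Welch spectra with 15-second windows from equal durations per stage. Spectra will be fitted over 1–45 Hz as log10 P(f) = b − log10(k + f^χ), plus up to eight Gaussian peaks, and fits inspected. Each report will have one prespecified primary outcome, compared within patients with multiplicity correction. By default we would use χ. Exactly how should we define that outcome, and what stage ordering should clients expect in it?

I want the reported number to retain the stage difference present in the recordings. Bipolar referencing removes shared signal, including some widespread slow activity, but the montage is constant across stages. Exclusions limit epileptic contamination, equal durations balance precision, and 15-second windows resolve 1 Hz easily. The Gaussians should absorb spindles, with inspection catching gross misfits.

The fit then divides the background shape between k and χ. The curve is flat below the knee and approaches a log-log slope of −χ above it. The familiar steepening from REM through N2 to N3 describes a straight line fitted across a broad band. A knee moving downward produces that steepening even with χ unchanged, because more of the band lies on the falling limb. This model can therefore put much of the stage effect into k, leaving χ similar across stages or even largest in REM. Clients could read that as an absent or reversed effect.

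Should I report k instead? Its units depend on χ, so values are not comparable between fits. The knee frequency, k^(1/χ), is in hertz and varies inversely with the signal's characteristic timescale. Slow dynamics in deep sleep should lower it, which agrees with my recollection of intracranial spectra, though I have not verified that for these patients. In N3 it may fall below 1 Hz or trade off against a delta peak, so I would treat knees below the band as tied low values, since dropping them would bias N3 upward.

Defaulting to χ carries a substantial risk of missing the main stage difference. I would define the primary outcome as knee frequency, calculated per channel and summarized as each patient's median over the same channels in every stage, with corrected paired sign tests. Clients should expect REM highest, N2 intermediate and N3 lowest, with individual and regional exceptions, while χ remains secondary with no promised ordering.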